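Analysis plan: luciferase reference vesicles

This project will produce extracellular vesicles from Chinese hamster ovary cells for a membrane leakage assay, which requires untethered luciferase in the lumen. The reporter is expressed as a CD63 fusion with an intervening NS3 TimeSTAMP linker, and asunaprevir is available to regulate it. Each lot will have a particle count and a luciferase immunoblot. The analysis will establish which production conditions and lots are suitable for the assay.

The requirement for untethered reporter matters because this linker is not expected to cleave further after vesicle isolation. Lots grown with asunaprevir should remain almost entirely fused despite washout and prolonged warming. Production will therefore be drug-free, since cleavage appears slow enough to permit loading, with one 3 µM culture as an uncut reference.

We will rank freshly purified lots by free luciferase per particle. Because this host and cargo are untested, we will also compare 0 and 24 hours at 37 °C. Weak lots will be remade, possibly with a DnaB mini-intein linker.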